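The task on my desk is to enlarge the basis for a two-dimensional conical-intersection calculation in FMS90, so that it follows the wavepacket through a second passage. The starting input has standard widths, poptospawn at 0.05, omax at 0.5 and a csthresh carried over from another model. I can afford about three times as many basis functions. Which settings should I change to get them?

Before loosening anything, I should ask whether each limit does only one job. If the same number is an entry requirement and a cap, then lifting the cap lifts the requirement with it, and I may get fewer admissions than before.

That describes omax. Taking it to 0.9 looks like a way to let more functions crowd into the second passage, but it would bar children that overlap their parents only moderately. I could lose useful spawns on both passages, see slower decay, and believe that a richer basis had revealed it.

The child must overlap its parent by more than omax when spawned, and existing functions by less than omax once back-propagated. Dropping to 0.1 would choke transfer through that second condition. So omax stays at 0.5, and the extra functions must come from elsewhere. I'll reduce poptospawn to 0.01, plot couplings along a few low-threshold pilots, and set csthresh to catch the onset of each peak, including the second. Then I'll rerun identical initial conditions with omax at 0.4 and 0.6 to check that the populations hold steady.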